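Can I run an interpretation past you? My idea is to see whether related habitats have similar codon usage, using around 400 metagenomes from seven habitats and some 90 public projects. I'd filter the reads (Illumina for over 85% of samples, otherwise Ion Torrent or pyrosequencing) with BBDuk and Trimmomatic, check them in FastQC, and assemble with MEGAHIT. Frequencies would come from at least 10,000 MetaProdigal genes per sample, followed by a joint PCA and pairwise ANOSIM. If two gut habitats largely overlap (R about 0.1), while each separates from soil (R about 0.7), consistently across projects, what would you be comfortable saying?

The mix of platforms catches my eye first. Illumina errors are mostly substitutions, whereas Ion Torrent and pyrosequencing tend to insert or delete bases in homopolymers. Those indels can shift the reading frame, which matters when you are counting codons, and quality trimming won't remove them all.

Could that produce your pattern, though? Platform would have to line up with habitat, and the errors would have to alter a substantial share of the codons. More than 85% of your samples are Illumina, where residual errors are well below one percent and assembly reduces them further. In the other samples, frameshifts will often just truncate or split a predicted gene, leaving most counted codons in the right frame. Meanwhile, soil and gut communities typically differ by roughly 10–20 percentage points in GC content, which changes some codon frequencies severalfold. Most persuasively, the pattern recurs across projects. A small minority of non-Illumina samples could add scatter, but couldn't plausibly create that separation or hide a comparable one between the guts.

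So I'd be comfortable saying that the two gut habitats have similar community-level codon usage, and that both differ markedly and reproducibly from soil. An R of about 0.7 means that between-habitat distances are usually larger than within-habitat distances, while 0.1 means they are barely larger. With this many samples, the gut comparison may still be statistically significant, so I'd describe it as largely overlapping and report R alongside the P value.

That supports your idea for these habitats. The most likely basis is that guts share major bacterial groups with similar base composition, while soils contain more high-GC organisms. Whether the environment selects particular codons is a further question, but your descriptive conclusion stands as it is: the related gut habitats resemble each other much more than either resembles soil.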